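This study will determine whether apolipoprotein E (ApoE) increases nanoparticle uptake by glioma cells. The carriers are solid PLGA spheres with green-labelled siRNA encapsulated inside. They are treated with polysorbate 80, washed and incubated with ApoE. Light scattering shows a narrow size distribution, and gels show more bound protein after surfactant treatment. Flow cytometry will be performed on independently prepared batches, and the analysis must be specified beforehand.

The polysorbate precoat will be retained. It can abolish uptake when the carrier is a polyplex, assembled through attraction between siRNA and a cationic polymer. Here the siRNA is enclosed in solid PLGA, for which precoating is an established way to adsorb ApoE, so the standard comparison applies.

Each batch will be divided into uncoated, polysorbate-only and polysorbate-plus-ApoE portions and applied at equal siRNA doses. Untreated cells will define background. Surface fluorescence will be quenched with trypan blue, and identical gates will select live single cells throughout.

The primary outcome will be background-subtracted median fluorescence. The primary contrast will compare polysorbate plus ApoE with polysorbate alone, which isolates the contribution of the protein. Comparison with uncoated spheres will be secondary.

Replicate wells will be averaged, making the batch the experimental unit. Log-transformed values will be analysed with a paired t test and reported as a fold change with a 95% confidence interval. Size and protein binding will be reported as batch quality checks.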